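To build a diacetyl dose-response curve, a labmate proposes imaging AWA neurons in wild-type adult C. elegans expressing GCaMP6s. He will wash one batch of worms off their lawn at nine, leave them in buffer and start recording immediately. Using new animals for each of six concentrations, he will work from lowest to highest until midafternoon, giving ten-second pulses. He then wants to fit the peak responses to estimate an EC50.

Concentration and time off food rise together in this schedule. The lowest dose goes to animals that have just eaten, and the highest to animals deprived for hours. In AWC, feeding matters greatly: adults straight from food show no evident calcium rise after a minute of isoamyl alcohol or benzaldehyde, and those held without food respond. Reports from different laboratories conflict on this, and it may or may not carry over to AWA, diacetyl and shorter pulses. If it does, both the slope and the EC50 could be distorted.

Spend one session finding out. At an intermediate concentration, with the planned pulse and indicator, record about ten adults directly from the lawn and ten after a defined stay on an unseeded plate. If the second group responds better, try a few durations and settle on one that works consistently.

Whatever the outcome, replace the single morning wash with small, staggered transfers. Give every worm the same recorded interval between leaving food and receiving odor, including its time in the device, and shuffle the six concentrations across the day.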